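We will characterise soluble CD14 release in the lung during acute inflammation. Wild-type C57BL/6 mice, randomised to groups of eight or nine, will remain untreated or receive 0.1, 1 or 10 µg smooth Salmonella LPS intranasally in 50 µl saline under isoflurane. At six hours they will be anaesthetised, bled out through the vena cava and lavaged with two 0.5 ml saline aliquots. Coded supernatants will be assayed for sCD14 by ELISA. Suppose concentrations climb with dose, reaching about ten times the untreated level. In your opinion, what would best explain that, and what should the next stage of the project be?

Your lavage could gain sCD14 from either lung cells or blood, so I would first weigh plasma leakage. LPS does loosen the alveolar barrier, and sCD14 is small enough to cross with albumin. Bleeding the mice out reduces contamination during lavage but cannot remove protein that has already crossed. To explain the whole result, though, the plasma contribution would have to rise at least tenfold, and more if much of the baseline is made locally. At six hours after these doses, I would expect lavage albumin to rise only modestly, roughly up to two- or threefold, since major leakage generally develops later. Circulating sCD14 may also rise at the top dose, so leakage could contribute there, but it is unlikely to account for the whole curve.

The other consideration is that your untreated mice receive neither saline nor isoflurane. Instillation can cause mild irritation, but all three LPS groups share that procedure, so it cannot explain a climb with dose. It could only slightly inflate the fold change over baseline.

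Meanwhile, there are good local sources. Alveolar macrophages carry CD14, LPS increases its expression and shedding, and neutrophils arriving by six hours bring their own stores. Epithelium may contribute too.

The best explanation is therefore dose-dependent release of sCD14 within the inflamed lung, mainly from resident and recruited myeloid cells. I would move on to its source and function. Measure albumin and sCD14 in lavage and in plasma from the blood you already draw, expecting the lavage-to-plasma ratio to rise much more for sCD14 than for albumin. Then run a time course with a saline group, cell counts, surface CD14 and Cd14 mRNA in sorted cells, using neutrophil depletion to separate the sources. To test function, give CD14-knockout mice low-dose LPS with or without recombinant sCD14 and measure neutrophil influx and TNF.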